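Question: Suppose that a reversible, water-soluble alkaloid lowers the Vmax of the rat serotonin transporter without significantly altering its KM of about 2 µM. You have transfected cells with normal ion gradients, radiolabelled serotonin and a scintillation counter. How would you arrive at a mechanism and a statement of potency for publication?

Model answer: The evidence so far is a nonsignificant difference, obtained from a target that alternates between conformations. Substrate alters their proportions, so a drug with unequal affinities for them can change in potency as substrate rises.

Serotonin drives its transporter into the inward-facing state, from which return is slow. If the alkaloid prefers that state, its IC50 might fall about threefold while the decrease in KM stays buried in noise. Calling it purely noncompetitive would underrate it at high serotonin.

Saturation data like these cannot establish independence from substrate. I would measure full inhibition curves side by side at 0.1, 2 and 10 µM serotonin, with linear uptake and matched preincubation, then calculate IC50(low)/IC50(high) and its confidence interval. About 0.2 indicates competitive, 1 pure noncompetitive and about 20 uncompetitive inhibition, with intermediate values suggesting mixed binding. I would publish each IC50 with its serotonin concentration.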